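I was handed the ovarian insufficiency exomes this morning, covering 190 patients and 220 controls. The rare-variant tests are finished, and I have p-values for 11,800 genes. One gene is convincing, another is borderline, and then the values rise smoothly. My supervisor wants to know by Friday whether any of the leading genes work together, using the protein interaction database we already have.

HotNet2 suits this, but what do I feed it? It effectively selects connected genes from whatever I heat, so anything I leave cold is almost certainly lost. An FDR of 0.05 would exclude the near misses I care about and might not even run. A top hundred is tempting, but I could then be wrong about most of the genes I hand over. The bend in a local FDR curve is too unreliable to settle it.

I'll rank everything, take q(i) as the minimum of 11,800 × p(j)/j from rank i onward, and count network genes below 0.5. If there are at least 20, I'll use them all. More likely there won't be, and I'll use the network's best 20 anyway. They get −log p, and the remainder get zero.

Friday's slides need all four δ settings, the genes that survive across them, and each gene's own evidence. My convincing hit gets mentioned even if it has no partners. Since 20 is only a rule of thumb, I'll also queue label permutations, choosing the shortlist afresh each time.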